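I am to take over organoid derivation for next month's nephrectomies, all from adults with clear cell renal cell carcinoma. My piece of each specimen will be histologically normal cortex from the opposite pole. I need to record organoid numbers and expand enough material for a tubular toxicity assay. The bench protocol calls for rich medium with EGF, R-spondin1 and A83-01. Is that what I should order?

I should order the rich medium exactly as written. The diagnosis made me pause, because I would choose differently if I were growing the carcinomas themselves. Those nearly always need EGF but form organoids without R-spondin1 or A83-01, and supplying the pair would mean paying for ingredients that might favour stray normal cells.

My samples, though, will be normal cortex, and normal tubular epithelium is what the toxicity assay needs. The cells that count as contaminants in a tumour culture are the ones I am trying to expand. Taking away either R-spondin1 or A83-01 reduces their growth, so trimming the recipe would just leave me with less material for dosing. The patient's cancer diagnosis doesn't change what this piece of tissue needs.

That leaves ordinary planning. I'll work out the medium volume from the number of specimens and the feeding schedule, label each culture clearly as normal cortex, and log counts as it expands. EGF, R-spondin1 and A83-01 all go on the order, and all go in at first plating.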